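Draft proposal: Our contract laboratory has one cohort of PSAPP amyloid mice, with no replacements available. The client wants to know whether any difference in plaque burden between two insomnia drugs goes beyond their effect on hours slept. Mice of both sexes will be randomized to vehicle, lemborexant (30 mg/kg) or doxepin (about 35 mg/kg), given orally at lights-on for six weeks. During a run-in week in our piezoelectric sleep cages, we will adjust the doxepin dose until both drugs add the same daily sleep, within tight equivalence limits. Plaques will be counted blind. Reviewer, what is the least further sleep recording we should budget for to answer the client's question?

Matching doses at the start of a study works when each drug's effect stays steady and the instrument measures both drugs equally well. Randomization and blind counting protect the plaque comparison, but neither tells us whether those two conditions hold.

Consider steadiness first. Plaques accumulate over all six weeks, so the quantity to match is sleep over all six weeks. Doxepin promotes sleep largely by blocking histamine receptors, an effect that can fade with repeated dosing. Lemborexant blocks orexin receptors and need not follow the same course. A gap of just half an hour a day would add up to 21 hours. A final recording could reveal such a gap but not when it opened, and there is no second cohort in which to find out. Piezoelectric recording needs no surgery, so continuing it puts the animals at little risk.

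Now consider the instrument. These cages infer sleep from stillness and regular breathing, which track sleep well in undrugged mice. At this doxepin dose, a mouse might lie sedated but awake and be scored as sleeping. Adjusting the dose against that score would build the error into the match, however tight the limits. Brain and muscle recordings can distinguish the two states, and ordinary mice can serve for that check.

The drugs might also differ in sleep stages or timing. That does not undermine this study, because such differences already go beyond hours slept. The client has not asked for the mechanism, so there is no reason to implant the valuable cohort.

Budget continuous piezoelectric recording of all three groups throughout the six weeks, and interpret plaques against cumulative sleep. Before the run-in, check the cage scores against EEG and muscle recordings in a few ordinary mice given each treatment. Tolerance and mis-scoring are both unproven risks, but I am confident the run-in alone cannot support the client's conclusion.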